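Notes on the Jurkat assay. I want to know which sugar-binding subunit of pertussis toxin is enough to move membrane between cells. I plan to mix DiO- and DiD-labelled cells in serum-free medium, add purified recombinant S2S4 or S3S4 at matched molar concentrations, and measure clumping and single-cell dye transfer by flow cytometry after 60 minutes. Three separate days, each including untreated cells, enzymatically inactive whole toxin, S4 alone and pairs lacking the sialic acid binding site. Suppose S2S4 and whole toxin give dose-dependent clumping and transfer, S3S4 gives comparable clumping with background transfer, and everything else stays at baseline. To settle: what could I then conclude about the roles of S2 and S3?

I could conclude that S2, paired with S4, is sufficient to drive membrane transfer between Jurkat cells, without S3 or the toxin's enzymatic activity. S3 paired with S4 binds and clumps the cells but is not sufficient for transfer at these concentrations over 60 minutes. The two subunits therefore differ in function, and holding cells together is not enough to move membrane.

A negative result with a recombinant protein raises the question of whether S3S4 was simply misfolded or badly assembled. If so, it should also have bound cells poorly, yet it clumps them as well as S2S4 does at matched molar concentrations. That requires working binding sites, presented so that they can bridge two cells. Nonspecific stickiness from denatured protein is a poor explanation, because the pair lacking the sialic acid binding site causes no clumping. The preparation is thus active in the very samples where transfer is absent, and a defective batch is not a reasonable account of the difference.

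The other controls complete the argument. S4 alone does nothing and is common to both pairs, so the difference belongs to S2 versus S3. Loss of activity without the sialic acid site shows that this site is needed for clumping by either pair and for transfer by S2S4. Inactive whole toxin confirms that the assay works each day and that ADP-ribosylation is unnecessary. S3S4 also provides a useful check on the cytometry, since comparable clumping with background transfer shows that aggregates are not being scored as dye acquisition.

The likeliest explanation is that S2 and S3 prefer different sialylated receptors, with those engaged by S2 leading to transfer, although this assay does not identify them. I would write that S2S4 is the smallest tested unit that reproduces the transfer activity of whole toxin, while S3S4 supports agglutination only.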